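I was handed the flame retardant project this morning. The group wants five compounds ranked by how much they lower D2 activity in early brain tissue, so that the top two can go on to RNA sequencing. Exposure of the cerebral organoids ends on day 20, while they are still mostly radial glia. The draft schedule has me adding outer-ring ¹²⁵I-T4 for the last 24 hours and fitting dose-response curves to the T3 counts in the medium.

My ranking needs a measurable vehicle signal, and these cells might release no detectable T3 despite active D2. Perhaps they retain it, though that is unproven. I'll sonicate age-matched pools instead and pilot reactions containing tracer, 2 nM T4 and 20 mM dithiothreitol, plus 10 nM unlabeled T3 to divert deiodinase-3 from my product. After two hours at 37°C, I'll methanol-extract each entire reaction for chromatography. Blank-corrected T3 formation per milligram per hour, relative to vehicle, will rank the compounds by the enzyme capacity remaining after exposure.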